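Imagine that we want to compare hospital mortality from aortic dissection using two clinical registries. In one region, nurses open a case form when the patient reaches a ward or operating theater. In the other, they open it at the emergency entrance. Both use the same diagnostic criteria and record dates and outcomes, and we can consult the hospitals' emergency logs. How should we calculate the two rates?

Simply dividing each registry's deaths by its cases favors the first region, because anyone who dies in its emergency department never gets a form. Omitting those deaths lowers mortality in any dataset. So search its logs for unadmitted dissection deaths, and add them to numerator and denominator alike.

Also recalculate with same-day stays removed from both original registries. These two corrections give similar ratios for German and U.S. heart attacks, but we cannot assume that agreement, or the same size of bias, for dissection. Use the restored counts for your comparison, and show the usual and same-day-excluded figures beside them.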